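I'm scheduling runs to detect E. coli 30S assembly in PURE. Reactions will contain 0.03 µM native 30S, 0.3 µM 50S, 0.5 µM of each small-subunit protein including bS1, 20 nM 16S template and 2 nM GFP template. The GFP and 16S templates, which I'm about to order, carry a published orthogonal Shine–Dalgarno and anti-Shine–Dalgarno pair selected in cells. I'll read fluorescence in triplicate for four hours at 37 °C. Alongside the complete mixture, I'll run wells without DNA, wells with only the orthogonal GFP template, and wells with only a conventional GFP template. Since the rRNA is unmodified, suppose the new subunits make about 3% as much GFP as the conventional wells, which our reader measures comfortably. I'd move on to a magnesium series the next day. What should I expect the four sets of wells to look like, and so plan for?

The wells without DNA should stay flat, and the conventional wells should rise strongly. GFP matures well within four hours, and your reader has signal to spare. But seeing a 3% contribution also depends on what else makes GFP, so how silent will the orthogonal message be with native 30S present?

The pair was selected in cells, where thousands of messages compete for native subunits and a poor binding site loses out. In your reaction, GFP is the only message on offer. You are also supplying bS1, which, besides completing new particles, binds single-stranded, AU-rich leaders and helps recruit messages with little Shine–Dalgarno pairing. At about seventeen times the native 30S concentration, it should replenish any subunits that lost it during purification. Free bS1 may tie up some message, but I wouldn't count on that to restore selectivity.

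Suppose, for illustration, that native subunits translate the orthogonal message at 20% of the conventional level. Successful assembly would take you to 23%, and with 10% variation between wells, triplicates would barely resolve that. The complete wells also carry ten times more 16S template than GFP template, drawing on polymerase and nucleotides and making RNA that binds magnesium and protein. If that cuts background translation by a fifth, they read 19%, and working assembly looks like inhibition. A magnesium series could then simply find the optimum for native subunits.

Those figures show how the comparison could fail, without establishing that it will. What experiments suggest, on little data so far, is that published orthogonal sites vary between laboratories, from effectively silent to roughly 10% of a conventional reporter, and the cause has not been identified. My 20% is therefore pessimistic, but even a few percent would rival your new subunits.

I expect a flat blank and bright conventional wells, while the reporter-only level has to be measured. If it is near the blank, the complete mixture should stand out at about 3%. If it is several percent, both orthogonal sets will glow, and their difference may misrepresent assembly.

Postpone the magnesium series and run the reporter in this mixture without 16S template first, comparing it with the conventional wells after blank subtraction. Keep the published pair if it leaks well under 3%, and otherwise find a quieter site before ordering its 16S partner. Then judge assembly against wells making an inactive version of that rRNA, since they too will be spending polymerase and nucleotides on it.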